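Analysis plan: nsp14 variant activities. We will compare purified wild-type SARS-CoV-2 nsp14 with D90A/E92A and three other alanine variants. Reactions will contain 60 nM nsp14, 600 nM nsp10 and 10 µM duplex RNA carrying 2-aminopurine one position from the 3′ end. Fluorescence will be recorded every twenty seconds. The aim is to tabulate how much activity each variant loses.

Zero will be defined by RNA without enzyme, and D90A/E92A will be analysed as an unknown. Using it as background would erase any activity it retains and distort the other weak variants. Evidence on this mutant conflicts for unknown reasons, so we will pilot our preparation and check it on a gel.

Every subunit will be purified separately. We will read nsp10 alone, each variant alone and each mixture at matched concentrations. Signal confined to a mixture will support intrinsic catalysis, although wild-type carryover will remain possible. Comparable signal from a single component will prompt repurification for suspected RNase.

Conversion will be calculated as (F − F_RNA)/(F_free − F_RNA), using equimolar intact RNA and free reporter. Because this reporter requires two excisions, slow variants may lag before rising. Recording will therefore continue well past the wild-type plateau. We will compare lags and subsequent slopes per unit enzyme, since late endpoints let slow variants catch up.

The table will list activity as detected or not detected, with conditions and detection limit.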